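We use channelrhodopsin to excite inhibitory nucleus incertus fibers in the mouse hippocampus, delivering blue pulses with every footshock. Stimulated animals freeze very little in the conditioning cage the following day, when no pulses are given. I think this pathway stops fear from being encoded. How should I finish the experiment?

These fibers inhibit somatostatin interneurons, so a memory could stay hidden until you stimulate again. Replay your training stimulation, without shocks, for three minutes between two-minute unstimulated periods. Do this in both a novel cage and the conditioning cage, counterbalancing order. This pathway can evoke freezing somewhere novel, whereas other manipulations may require the original setting.

Subtract baseline percent freezing from stimulated percent freezing. A reversible increase in either cage, missing from fluorophore controls and opsin mice shocked without stimulation, shows that fear was encoded. Outcomes differ among labs, so check before claiming an encoding block.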